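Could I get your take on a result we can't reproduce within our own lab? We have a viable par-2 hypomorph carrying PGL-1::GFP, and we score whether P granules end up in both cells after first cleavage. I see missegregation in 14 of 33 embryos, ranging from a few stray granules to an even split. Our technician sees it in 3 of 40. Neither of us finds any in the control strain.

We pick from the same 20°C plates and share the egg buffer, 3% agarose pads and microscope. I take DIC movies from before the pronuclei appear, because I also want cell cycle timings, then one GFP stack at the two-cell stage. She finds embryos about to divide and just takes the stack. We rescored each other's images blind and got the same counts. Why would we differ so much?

You are probably both scoring correctly. Your embryos polarize while compressed on the pad, while hers mostly polarize in the mother. Early compression can make a weakly polarizing mutant variable even when controls tolerate it, though whether your par-2 allele responds this way needs checking. I'd suspect these differences, in order:

1. Yours are compressed earlier and for longer. A 3% pad squeezes them while the eggshell is maturing and polarity is forming. For scoring either strain, accept only embryos already at pronuclear migration or later when the coverslip lands. Two visible pronuclei are not enough, and don't let younger ones mature on the pad. For your early movies, use 30 to 45 µm spacer beads that clear the embryo, or an open poly-lysine dish.
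2. Yours may get warmer during the movie. Measure at the slide, hold it at 20°C and shutter the lamp between frames.
3. She may be passing over abnormal embryos when choosing ones about to divide. Agree to take every one-cell embryo that meets the stage rule, however symmetric it looks.

To separate these, mount early embryos three ways: on pads with the movie, on pads with the lamp off, and uncompressed with the movie. Include late-mounted embryos on pads as the reference. Aim for 25 to 30 each, split between you and scored blind. Rescue without compression points to the pad, while rescue in the dark points to the lamp.

If all three early groups stay high, score two-cell embryos straight after dissection. A rate like hers implicates early exposure to buffer or room temperature, whereas one like yours suggests selection. Recheck your cell cycle timings in whichever mount you adopt, since they may have shifted too.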